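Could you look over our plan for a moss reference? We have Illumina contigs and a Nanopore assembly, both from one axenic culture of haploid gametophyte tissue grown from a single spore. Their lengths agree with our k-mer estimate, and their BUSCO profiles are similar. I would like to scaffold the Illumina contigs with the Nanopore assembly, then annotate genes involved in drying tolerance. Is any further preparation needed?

Your culture is haploid and came from one spore, so both assemblies represent a single haplotype. Guides cause false allelic duplication when they carry alternative haplotypes, as megabubbles exports of pooled diploids do, and those copies enter the scaffolds. Your material has no such alternatives, so pseudo-haplotype selection and purging are unnecessary.

Go ahead with the Nanopore guide. Map the long reads back to confirm the joins, record the final length and BUSCO scores as usual, then mask repeats and annotate. Keep well-supported duplicate genes in your drying tolerance analysis.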